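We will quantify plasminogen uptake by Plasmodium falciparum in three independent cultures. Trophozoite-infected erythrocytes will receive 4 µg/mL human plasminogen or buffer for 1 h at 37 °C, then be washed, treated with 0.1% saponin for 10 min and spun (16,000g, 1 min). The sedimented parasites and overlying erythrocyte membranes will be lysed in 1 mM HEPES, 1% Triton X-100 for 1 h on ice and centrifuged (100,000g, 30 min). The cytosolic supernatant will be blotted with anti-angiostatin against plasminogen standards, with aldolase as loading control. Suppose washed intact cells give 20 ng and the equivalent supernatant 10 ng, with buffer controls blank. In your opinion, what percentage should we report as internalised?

The erythrocyte membranes go into the 1% Triton X-100 along with the parasites, and that determines what the supernatant contains. Saponin releases host cytosol, but it does not reliably strip proteins bound to the cell surface. Triton then dissolves much of the membrane, releasing bound plasminogen into material that will not sediment at 100,000g. The fraction called cytosol is really a detergent extract of parasites and host membranes together.

Could that contribute enough to matter? It would be minor only if little of the cell-associated plasminogen were on the surface, which is the very quantity being measured. If all 20 ng were external and half survived the saponin step and dissolved in Triton, the blot would show exactly 10 ng with no uptake at all. Blank buffer controls establish that the signal comes from added plasminogen, and aldolase checks parasite loading, but neither locates the protein. Three cultures would simply reproduce the same bias.

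No percentage should be reported as internalised. The data support only that 50% of cell-associated plasminogen was recovered in the Triton-soluble fraction.

To measure uptake, treat intact cells with protease after incubation, inhibit it and wash before lysis, then quantify the protected plasminogen. Include a 4 °C binding control to confirm complete surface removal, and a protease-plus-detergent control. Assigning the protected pool to parasite cytosol would also require detergent-free fractionation, checked with a host membrane marker such as glycophorin A.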